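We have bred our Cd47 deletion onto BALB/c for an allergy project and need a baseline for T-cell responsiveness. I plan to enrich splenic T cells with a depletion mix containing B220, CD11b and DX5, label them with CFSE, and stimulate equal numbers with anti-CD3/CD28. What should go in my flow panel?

Stain both genotypes for viability, CD3, CD4, CD8, NKp46 and CD122, before labeling and again at harvest. The last two replace NK1.1, which fails in BALB/c.

Your mix spares immature NK cells lacking its targets. On C57BL/6, CD47 loss makes them more plentiful and more proliferative in stimulated cultures, so total CFSE dilution can misrepresent T cells. Whether BALB/c behaves likewise is uncertain, so compare NK-marker-positive CD3−CD4−CD8− cells between your preparations.

Plate your target T-cell number divided by the CD3+ fraction, and score division within NKp46-negative CD4+ and CD8+ cells. Keep CD122+ T cells, since activation raises CD122.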